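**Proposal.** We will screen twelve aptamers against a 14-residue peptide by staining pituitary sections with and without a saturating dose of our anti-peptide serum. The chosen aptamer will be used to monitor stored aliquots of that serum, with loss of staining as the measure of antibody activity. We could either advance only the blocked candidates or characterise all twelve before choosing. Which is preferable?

**Review.** Discarding probes because another binder fails to displace them would ordinarily concern me, since the two might occupy different parts of the correct target. A peptide this long can carry two epitopes, and an antiserum may cover only one. Some of your unblocked aptamers could thus be entirely specific.

Your intended use makes that irrelevant to the choice. You need staining that falls when this serum is active. An aptamer that binds beside its antibodies will give no such response, and neither will one that binds another protein. Finding out which explanation applies could not rescue either candidate for this assay.

Take the first route. Advance the blocked aptamers, record the others simply as not blocked, and choose the candidate with the most reproducible response across serum dilutions.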